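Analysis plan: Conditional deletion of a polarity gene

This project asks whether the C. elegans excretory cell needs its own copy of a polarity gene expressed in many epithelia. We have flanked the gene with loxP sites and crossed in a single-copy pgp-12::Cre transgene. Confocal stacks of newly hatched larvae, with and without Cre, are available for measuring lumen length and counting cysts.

**Interpretation.** Comparing these groups will not by itself locate the requirement. The pgp-12 promoter, like glt-3, also drives reporters in other embryonic tissues, where even brief Cre expression could delete the gene permanently. Rescue from that promoter would share the ambiguity. The extra expression has been described only qualitatively and may differ at single copy, so we will examine it directly.

**Driver validation.** This is the deciding check. Because outgrowth starts before hatching and deletions persist, the relevant window covers all of embryogenesis. We will image whole embryos carrying a single-copy reporter of the identical fragment, together with a recombination reporter.

**Replacement driver.** If other cells are labeled, we will use the 785 bp upstream of the T28H11.8 start codon, whose activity has been detected only in the excretory cell from the threefold stage. We will check onset by imaging and single-cell RNA data. Since it may miss lumen initiation, neither residual lumen nor failed rescue will count against autonomy.

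**Confirmation.** Rescue of the null with the validated driver will test sufficiency. To test necessity, that driver will express ZIF-1 in animals whose endogenous protein carries ZF1. This also removes maternal protein, which deletion leaves behind.

**Controls.** Endogenous ZIF-1 degrades ZF1-tagged proteins in early embryonic somatic cells. Tag-only, no-driver animals must therefore match untagged animals in hatching and canal shape. If the protein is needed early, all depletion strains will carry zif-1(gk117). Driver-only animals must have normal canals, and the protein must vanish from the excretory cell while persisting nearby. A stronger defect with the tagged allele over a null will suggest incomplete depletion.

**Reporting.** We will use "cell-autonomous" only with support from a validated driver, cell-specific depletion or mosaic analysis. Otherwise, we will state that contributions from other embryonic tissues remain possible.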